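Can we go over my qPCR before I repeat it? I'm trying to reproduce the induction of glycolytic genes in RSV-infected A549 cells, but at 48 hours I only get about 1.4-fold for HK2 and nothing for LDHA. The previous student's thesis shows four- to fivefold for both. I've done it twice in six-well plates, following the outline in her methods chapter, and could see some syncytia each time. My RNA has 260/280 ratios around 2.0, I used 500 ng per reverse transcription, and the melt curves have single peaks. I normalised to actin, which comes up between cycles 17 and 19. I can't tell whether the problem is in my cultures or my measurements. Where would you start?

I'd start with the cultures, since your qPCR checks look reasonable and a few syncytia can mean few infected cells.

- Run RSV N on your existing cDNA, then stain a parallel well next time. If only a minority are infected, retitre a fresh aliquot and check her notebook for the actual MOI.
- Crowded or underfed mocks can already have high HK2 and LDHA. Match her density, glucose and feeding schedule.
- Actin's two-cycle spread could hide fourfold induction if it comes up earlier in infected samples. Check that, and add a second reference such as RPLP0.

If her cDNA survives, run it alongside yours, as reproducing her result would clear your assay. Then repeat at 24 and 48 hours with matched mocks, using overnight 100 µM deferoxamine as a positive control.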